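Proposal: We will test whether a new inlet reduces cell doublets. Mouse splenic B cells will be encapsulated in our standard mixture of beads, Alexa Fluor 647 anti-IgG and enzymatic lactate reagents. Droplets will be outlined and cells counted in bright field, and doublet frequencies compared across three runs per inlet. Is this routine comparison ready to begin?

Review: The mixture puts live cells together with two assay chemistries, where one can help the cells destroy the other's signal. Indeed, with lactate reagents present, many B cells fade this dye, probably by oxidation. That makes their IgG unmeasurable, and biases any sample from which they are dropped.

To distort a result, though, fading must affect either the quantity measured or the choice of droplets. Here both outlines and counts come from transmitted light. A droplet that loses its fluorescence is still found, and still holds the same number of cells.

Some droplets may well fade, but the doublet frequency can't change as a result. Go ahead with the standard mixture, keep cell density and droplet volume matched between inlets, and compare the counts as proposed.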